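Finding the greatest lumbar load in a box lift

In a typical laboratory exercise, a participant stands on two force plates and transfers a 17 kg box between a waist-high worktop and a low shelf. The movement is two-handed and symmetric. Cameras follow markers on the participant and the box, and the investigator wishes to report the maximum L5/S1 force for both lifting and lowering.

A quick analysis is liable to overstate these maxima, by up to roughly one quarter, and to place them too early at pickup and too late at placement. It sets each hand force to F = −(m/2)(a − g), where m is box mass, a its acceleration and g the gravity vector. This assumes that only the hands support the box, which is untrue during parts of the first and last quarters of handling.

The remedy is direct measurement. Record six-axis handle loads together with ground reactions. Convert the forces, moments and application points to laboratory coordinates using the box markers, and apply them throughout the cycle. Omit the box's mass, which would otherwise count twice.

Without such handles, examine the vertical pelvis residual, the nonphysical force that balances the model. Its peak should remain within 5% of peak net external force. Whole-phase summaries are insufficient because they smooth over brief errors. Report unverified transfer peaks as uncertain and probably high, and do not substitute mid-phase values.

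Because results differ across laboratories, confirm the effect with instrumented lifts of your own before making comparisons with injury limits.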